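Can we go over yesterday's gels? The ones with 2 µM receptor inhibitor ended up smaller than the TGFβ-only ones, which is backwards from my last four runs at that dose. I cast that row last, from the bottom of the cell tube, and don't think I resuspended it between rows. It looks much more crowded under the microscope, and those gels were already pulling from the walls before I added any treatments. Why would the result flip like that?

That row almost certainly got more cells. They settled while you were casting, so the last gels received the concentrated bottom of the tube, and more fibroblasts compact collagen faster. The crowding fits, and the strongest clue is that they were pulling from the walls before treatment, which the inhibitor can't have caused.

The inhibitor blocks the extra contraction driven by TGFβ, but leaves much of the cells' baseline pulling intact. With enough cells, plus a head start from detaching early, inhibited gels can easily finish smaller than stimulated ones.

I'd record yesterday's comparison as confounded by uneven seeding and exclude it on the basis of what you saw before dosing. Be wary of the other rows too, as they may have been short of cells. Dividing by cell number won't rescue the result, because compaction doesn't scale linearly with density. If you still have the gels and want confirmation, digest them with collagenase and count cells or measure total DNA, since a smaller gel looks more crowded even with the same number of cells.

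For the repeat, keep the inhibitor at 2 µM and change the casting:

- Resuspend the cells just before making one cell and collagen master mix with 10 to 20% spare volume. Keep it on ice and mix gently before every row, avoiding bubbles.
- Spread each treatment across rows, so casting order can't masquerade as a drug effect.
- Photograph the gels once set and again before dosing. Compare the first and last cast, and decide beforehand to reject any that are visibly overcrowded or detaching.

I'd expect that to bring back the pattern from your other four runs. Only if evenly seeded gels flip again would I try a fresh inhibitor aliquot and check phospho-SMAD2 about an hour after adding TGFβ.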